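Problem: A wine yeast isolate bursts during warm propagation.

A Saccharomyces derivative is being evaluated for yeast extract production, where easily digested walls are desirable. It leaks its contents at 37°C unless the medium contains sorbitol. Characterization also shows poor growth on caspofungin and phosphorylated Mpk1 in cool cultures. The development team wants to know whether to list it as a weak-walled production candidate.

Measure wall digestion and glycerol, and test whether the fragility depends on glycerol synthesis, before listing the isolate. Retained glycerol can raise turgor enough to cause every symptom above while prompting the cell to fortify its wall. Selection on symptoms alone could therefore give you a strain that is harder to digest.

1. Bring washed log-phase cells to A600 0.7 in water. Track the fraction of starting absorbance with and without 150 µg/ml Zymolyase 20T, alongside the parent.
2. Determine intracellular glycerol per unit of culture density without stress, using fps1Δ as the high control.
3. In a laboratory copy, delete every allele of both GPD1 and GPD2, since either gene can sustain lysis. Recheck all three symptoms.

Accept a wall defect when digestion is quick, glycerol is normal and the symptoms persist. Suspect pressure when digestion is slow, glycerol is high and the symptoms subside. Leave mixed results unclassified, because faulty walls can also become enzyme-resistant through remodeling. The pressure explanation rests on one strain background, so let these checks decide whether it applies to wine yeast.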